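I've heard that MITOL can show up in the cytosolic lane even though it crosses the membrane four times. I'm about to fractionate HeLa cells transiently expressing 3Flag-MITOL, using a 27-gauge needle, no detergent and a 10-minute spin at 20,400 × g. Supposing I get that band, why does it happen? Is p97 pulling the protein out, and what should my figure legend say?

You should expect the band. Under those conditions a considerable part of the MITOL stays above the pellet, although intact cells show it on mitochondria. The cause remains unresolved. The protein may come away during preparation, or it may be in light membranes that your spin cannot collect. Some could also be cytosolic in life, since dispersed MITOL stains faintly and a partial pool could escape notice.

I would not attribute it to p97. That ATPase is required for MITOL to leave depolarized mitochondria, but the process needs Parkin, which HeLa cells lack. The band also appears with 10 µM of the p97 inhibitor NMS-873 in the lysis buffer. You may include the inhibitor there, though any benefit is unproven.

You can make a sound figure without settling the mechanism.

1. Seed a coverslip alongside the dish and transfect both in the same way.
2. At harvest, fix the coverslip intact and stain for Flag and Tom20.
3. Homogenize the remaining cells on ice with a fixed number of needle passes. Clear nuclei at 800 × g for 5 minutes and set aside an input sample.
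4. Run your 20,400 × g spin, collect all the supernatant, and resuspend the pellet to the same volume.
5. Blot equal volumes for Flag, Tom20 and LDH, with a matching amount of input to check recovery.
6. Divide supernatant Flag by the sum of supernatant and pellet Flag, using unsaturated exposures.
7. Examine the images for diffuse signal above that of untransfected cells before considering any claim of a cytosolic pool.

If staining is mitochondrial, write in the legend that MITOL localized to mitochondria by imaging and was partly recovered in the 20,400 × g supernatant, and leave the mechanism out.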